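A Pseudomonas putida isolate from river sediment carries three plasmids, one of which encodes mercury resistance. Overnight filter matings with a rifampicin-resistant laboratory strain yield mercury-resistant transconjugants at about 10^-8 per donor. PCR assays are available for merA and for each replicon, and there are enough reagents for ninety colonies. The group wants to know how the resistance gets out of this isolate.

A colony appears only when the gene becomes transferable, crosses over and establishes itself. For route i and recipient j, the frequency is roughly f(i,j) = r(i) × t(i,j) × e(i,j), with one factor for each event. Near 10^-8, r may describe a rare fusion or transposition.

Since t and e can depend on the recipient, so can each route's share of the colonies. Typing all ninety from one strain only measures that strain's mixture more precisely. You must vary j.

Mate four independent donor cultures with each of three counterselectable recipients of different lineages. Type thirty colonies per recipient for merA and every replicon, since ln(0.05)/ln(0.9), or about 29, independent colonies detect a 10% class with 95% probability. Evidence for recipient effects is limited and mixed, so check by comparing the separate tallies.

To isolate r, compare each product's restriction pattern with the donor's, transform it into one plasmid-free host, and mate into both a common recipient and its original one. The product has already rearranged, so r drops out. A large jump in frequency suggests that rearrangement was the bottleneck.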